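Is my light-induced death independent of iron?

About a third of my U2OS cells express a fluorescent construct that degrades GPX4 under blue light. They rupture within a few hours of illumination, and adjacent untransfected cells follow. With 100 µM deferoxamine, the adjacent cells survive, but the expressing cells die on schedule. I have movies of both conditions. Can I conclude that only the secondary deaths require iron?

Best answer: You first need a chelator that readily enters cells. Deferoxamine mostly binds iron outside them, so it can halt spread while probably leaving the iron that kills your expressing cells available. Hours of preincubation are no dependable remedy.

Dissolve membrane-permeable 2,2′-bipyridyl at 100 mM in DMSO and dilute it 1:1000 to 100 µM. Try adding it 30–60 minutes before the light, and leave it in. Run 0.1% DMSO and deferoxamine alongside it, plus unlit bipyridyl wells to reveal toxicity.

Mark expressing cells before illumination, since their tag will disappear. Plot percent death over time separately for them and their neighbors, then compare areas under the curves. If bipyridyl protects the expressing cells and GPX4 is still degraded, that supports an iron requirement. Bipyridyl binds other metals too, so corroborate with 3–5 µM ferrostatin-1 given before the light.

The evidence for this difference between chelators is narrow, and results vary among labs. Your side-by-side wells will show whether it holds in U2OS.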